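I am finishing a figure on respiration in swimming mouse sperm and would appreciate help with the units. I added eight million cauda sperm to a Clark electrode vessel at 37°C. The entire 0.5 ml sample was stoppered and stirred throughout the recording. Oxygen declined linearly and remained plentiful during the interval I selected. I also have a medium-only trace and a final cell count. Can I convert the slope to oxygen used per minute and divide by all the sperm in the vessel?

Yes, you can. Subtract the medium-only rate of decline, multiply the remaining concentration change per minute by 0.5 ml, and divide by the total sperm count.

Counting every cell becomes misleading when an instrument isolates just part of a suspension. A Seahorse XFp, for example, measures 2 µl of a 200 µl well, so only about one free-swimming sperm in a hundred contributes.

Your whole sample was sealed and stirred, which means that every sperm drew on the oxygen pool being monitored. The total count is therefore the correct denominator.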